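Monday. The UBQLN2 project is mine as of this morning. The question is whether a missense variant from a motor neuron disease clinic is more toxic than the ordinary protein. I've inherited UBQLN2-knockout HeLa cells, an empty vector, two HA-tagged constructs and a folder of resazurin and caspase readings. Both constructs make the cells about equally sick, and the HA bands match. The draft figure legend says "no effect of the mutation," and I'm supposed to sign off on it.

That legend assumes wild type is a fair reference, yet wild type is hurting the cells too. They lack UBQLN2, but they probably still make UBQLN1 and UBQLN4. If a paralog already covers the job, my construct could be creating a harmful surplus. A variant that kills for its own reasons would then look just the same. I need to see which toxicity remains once the paralog is lowered.

First I'll measure both paralogs in this line, and in motor neurons if I can get lysate. I'll target what is abundant in the HeLa cells. If neither is appreciably expressed, I can drop the knockdown.

Next I'll find a depletion that vector cells tolerate, given that they are already missing UBQLN2. Then come six conditions, with vector, wild type and variant each under control siRNA and paralog siRNA.

As a starting recipe, I'll plate at about 70% confluence and deliver 7.5 nM siRNA with RNAiMAX the following day. Plasmid follows 24 hours later, at 1 µg/mL with Lipofectamine 2000. It stays on overnight, and the cells get 24 hours to recover. Then I'll read resazurin and caspase, and blot sister wells for the paralog and HA.

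Every value gets divided by its own siRNA's vector value. The test I care about is the construct-by-siRNA interaction across separate experiments: does knockdown open a gap?

Recovery of wild type alone would point to a toxic gain of function, because a dead protein ought to behave like vector. If neither recovers, I'll examine the knockdown and titrate DNA before concluding anything.

This idea rests on very little precedent, and the surplus explanation is unproven. I'll repeat with a second siRNA, then ask for patient and corrected cells to see whether any toxicity appears at natural levels and eases when the variant is lowered. The legend can wait.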